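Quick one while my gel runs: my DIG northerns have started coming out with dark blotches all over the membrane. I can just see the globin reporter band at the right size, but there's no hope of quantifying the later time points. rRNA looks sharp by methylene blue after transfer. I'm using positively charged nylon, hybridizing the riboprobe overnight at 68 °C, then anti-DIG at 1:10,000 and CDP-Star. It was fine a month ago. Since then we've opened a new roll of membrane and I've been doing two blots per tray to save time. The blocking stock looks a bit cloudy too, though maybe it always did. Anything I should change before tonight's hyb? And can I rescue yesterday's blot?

My bet is the two blots per tray, since overlapping membranes trap antibody and wash unevenly. Tonight, give each its own container, with enough liquid to move freely, and keep them wet from prehybridization onward.

Undissolved block or antibody aggregates come next, especially if you see speckles. Make fresh block, dissolving it fully with heat, and spin the anti-DIG for five minutes at about 10,000 rpm, pipetting from the top. Process blank scraps of new and old membrane alongside, and switch rolls if only the new one blotches.

Yesterday's blot may be recoverable if it stayed damp. Wash for an hour in several changes of maleic acid buffer with 0.3% Tween 20, then reapply CDP-Star. Failing that, strip twice for an hour at 80 °C in 50% formamide, 5% SDS, 50 mM Tris pH 7.5, and reprobe.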